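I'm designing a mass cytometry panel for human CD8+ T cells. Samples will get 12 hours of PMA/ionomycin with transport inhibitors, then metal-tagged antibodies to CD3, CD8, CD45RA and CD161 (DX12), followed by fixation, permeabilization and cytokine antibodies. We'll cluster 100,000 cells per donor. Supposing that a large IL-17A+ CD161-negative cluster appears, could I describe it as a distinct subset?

Your clusters will define cell types by what cells show after intense activation. Anything under strain can lose the signal used to recognise it, and the analysis then mistakes undetected for absent. Microscopists meet this with degenerating myelin: confocal images show breaks where thin membrane still joins the pieces, probably because it is too faint.

For you, the vulnerable signal is surface CD161, which this stimulation sharply lowers whatever instrument reads it. Ordinary CD161+ responders could therefore form a negative cluster, and you would be naming a subset that your assay created.

The loss appears to reflect internalization. In fluorescence cytometry, DX12 restores at least part of the signal when applied after Foxp3 fixation and permeabilization buffers. I'd suspect the same for your metal conjugate, but it and your buffers need validating.

Move DX12 into the cytokine cocktail, after Fc blocking, starting with 30 minutes at 4°C in permeabilization buffer. In a few donors, run both orders on stimulated and resting cells. Resting frequencies should roughly match, and if hidden CD161 explains the cluster, it should shrink with the later stain. In that case, use the later stain throughout and label the channel as combined surface and intracellular CD161.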